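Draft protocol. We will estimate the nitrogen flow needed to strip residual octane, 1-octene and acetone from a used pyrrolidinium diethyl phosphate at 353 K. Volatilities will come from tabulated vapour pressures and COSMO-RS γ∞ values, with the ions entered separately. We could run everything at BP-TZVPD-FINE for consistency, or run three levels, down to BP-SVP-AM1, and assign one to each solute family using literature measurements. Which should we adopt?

Comments. The first option trusts the highest level of theory to be best for every compound. Upgrading one component of a model, however, can relocate its errors instead of reducing them, probably because a different component is limiting.

Here the upgrade is in the quantum chemistry and the likely limit is the interaction model. In these liquids FINE can overstate γ∞ about tenfold for alkanes and fivefold for alkenes. Both would seem too easy to strip, and you would specify too little nitrogen.

Take the second option. Expect BP-SVP-AM1 to be nearest for hydrocarbons, though low, BP-TZVP to be lower, and FINE to be best for ketones, alcohols and ethers. Laboratories differ on this, so verify it as follows.

1. Collect measured γ∞ for each family in a diethyl phosphate.
2. Predict them at all three levels, generating ions and solutes to match each.
3. Halve the predictions to the ion-pair basis, unless the software already has.
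4. Give each family the level with the smallest root mean square of ln(predicted/measured).
5. Size the flow to cope with volatilities half those predicted.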